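Microsporidian spores that infect a barely susceptible nematode when fresh can fail to infect it at all after a month at −80°C, while still infecting essentially every animal of a permissive species. Freezing one batch and verifying it on a permissive host can therefore put a real host on your uninfected list. Your best bet is to survey host range with freshly purified, never frozen spores.

The likely reason is that storage weakens spores, though whether through freezing or ageing is unknown. The contrast between fresh and stored spores comes from separate assays, so it is not a like-for-like comparison, and variation in host condition or effective dose could also be responsible. Fresh spores are workable and avoid both freezing and ageing, but are not proven better side by side.

1. Keep live infected cultures, and have uninfected L4 larvae or young adults ready on purification day.
2. Count and plate spores within two hours of extraction.
3. Split one preparation across all species at equal doses, using 5 million spores in 100 µl of water per 6 cm plate of 20 animals. Include two strains per species, since strains can differ sharply, and two replicates each.
4. Include spore-free plates, a permissive host and the least susceptible known host. Repeat these controls with every preparation. If a positive control fails, examine host strain, dose and extraction method before trusting negatives.
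5. Score meronts and spores after 72 hours at 23°C, and recheck negatives at 120 hours.
6. Record storage history and infected and total counts. Report negatives as no infection detected under those conditions. With no infections among n independent animals, the 95% upper bound on the infected fraction is about 3/n for that inoculum.

The loss is known for Nematocida ausubeli in Oscheius tipulae, with Caenorhabditis elegans as the permissive host. Do not assume that other pairs or shorter storage times are safe. Frozen Nematocida stocks generally remain suitable for routine infections of permissive hosts, and positives obtained with them still count.

If you must rely on negatives from frozen stock, first compare an aliquot stored for the intended time with fresh spores, at equal doses on replicate plates of a permissive host and the least susceptible known host. If both preparations infect both hosts similarly, try the frozen stock, keeping the less susceptible host as a control in every assay.

By default, use fresh spores with a barely susceptible control host, and repeat any negative from frozen stock with fresh spores before calling a species uninfected.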